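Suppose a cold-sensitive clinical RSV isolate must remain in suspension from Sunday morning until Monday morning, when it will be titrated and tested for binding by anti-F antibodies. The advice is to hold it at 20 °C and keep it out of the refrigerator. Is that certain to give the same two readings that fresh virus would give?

No. It largely preserves the titer, but only partly preserves prefusion binding. The procedure follows from what produces each reading.

Palivizumab binds F in either conformation, so its signal, T, reflects total F. AM22 binds only the prefusion form, giving a signal P. Infection requires prefusion F to refold, irreversibly, and fuse the virus with a cell.

In a sensitive isolate, cold strips F of that conformation prematurely. After a day at 4 °C, P is down by more than half and infectivity is essentially gone, yet T is unchanged. T alone therefore misses the damage, but it serves as a reference. Dot blot with each antibody separately and calculate:

R = [P/(P + T)] for held virus ÷ [P/(P + T)] for untreated virus.

With T constant, R falls below 1 as P falls. P declines less at 20 °C than at 4 °C, although the size of that advantage rests only on semiquantitative blots. Noninfectious virus can retain substantial P, so R cannot replace titration.

Hold the suspension at 20 °C on Sunday, titrate it first thing on Monday, and report R beside the binding results.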